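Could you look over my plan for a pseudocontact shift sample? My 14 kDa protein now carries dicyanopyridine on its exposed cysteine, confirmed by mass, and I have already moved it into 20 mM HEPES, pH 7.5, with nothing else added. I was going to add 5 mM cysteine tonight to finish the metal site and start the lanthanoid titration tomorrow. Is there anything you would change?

Your buffer contains no NaCl, and this condensation depends on salt. Despite what other cyanopyridine ligations suggest, you would probably find both nitriles intact tomorrow. Salt alone will not rescue the plan, because below 100 mM cysteine the reaction usually stalls halfway.

Put the conjugate into 50 mM Tris-HCl with 300 mM NaCl. Set up the reaction so that it ends up containing **0.5 M cysteine, 300 mM NaCl**, 50 mM Tris-HCl, 10 mM TCEP and 50 µM protein at pH 7.5. Give it 30 minutes at 25 °C.

Then rerun the mass. You want 208 Da above today's value, whereas 104 Da means one nitrile remains. If it falls short, recheck salt and cysteine first. I cannot say precisely how salt-sensitive your protein's reaction will be, as the evidence is limited, so run time courses before weakening either ingredient.

Go back to HEPES only when conversion is complete. Add 6850 M⁻¹ cm⁻¹ to your extinction coefficient at 280 nm, and titrate to about 0.6 metal ions per tag.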